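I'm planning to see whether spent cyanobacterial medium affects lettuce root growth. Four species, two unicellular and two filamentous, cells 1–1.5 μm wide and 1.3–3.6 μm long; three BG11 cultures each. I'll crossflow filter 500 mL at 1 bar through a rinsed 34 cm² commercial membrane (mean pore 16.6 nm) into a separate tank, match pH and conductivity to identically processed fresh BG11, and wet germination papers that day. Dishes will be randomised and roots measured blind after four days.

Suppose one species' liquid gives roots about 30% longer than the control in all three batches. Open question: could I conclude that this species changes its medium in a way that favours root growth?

The obvious reading is that growing this species makes BG11 better for lettuce root elongation. The effect would have appeared in three separate cultures, against medium that went through the same processing, with pH and conductivity matched and the roots measured blind.

That reading would be weakened if cells got through the filter and acted on the seedlings directly, because I would then be testing an inoculum as well as a medium. However, the narrowest cells are 1 μm wide, about 60 times the mean pore diameter. Even pores several times the mean would be far too small, and 1 bar cannot squeeze a walled cell through such an opening. Passage would take a tear or a failed seal, and nothing here suggests either. The filtrate also goes into a separate tank and is used that day, leaving little chance for a stray cell to become a meaningful population. Cell carryover is therefore not a credible explanation for a repeated 30% gain.

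The reading holds. I could conclude that this species changes its medium in a way that gives lettuce roots about 30% more length over four days than fresh BG11 does under these conditions. That covers both releasing something and removing something, such as nitrate, and distinguishing those would be the next experiment. I'll report the effect with the three cultures as the replicates.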